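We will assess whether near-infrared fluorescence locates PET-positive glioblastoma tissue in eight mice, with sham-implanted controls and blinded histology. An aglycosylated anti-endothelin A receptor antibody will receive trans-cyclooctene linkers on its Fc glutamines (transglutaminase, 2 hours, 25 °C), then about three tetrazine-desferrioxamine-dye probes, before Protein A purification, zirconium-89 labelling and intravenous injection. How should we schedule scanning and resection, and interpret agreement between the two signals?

If this study misled you despite clean shams and good histology, the likeliest route would be reading agreement between the signals as evidence of receptor targeting. Both labels ride on one antibody, so they will coincide wherever it goes, including through leaky tumour vessels that a healed sham wound doesn't reproduce. Passive uptake could be substantial, but it doesn't undermine your stated question of whether fluorescence finds PET-positive tissue.

Working further back, three bulky probes could weaken binding or make the antibody sticky. They would have to obstruct the binding sites or cause considerable aggregation to spoil the experiment. Your mild conjugation confines them to the Fc, far from those sites, so serious damage is unlikely. Size-exclusion chromatography and binding to receptor-positive and receptor-negative cells would confirm this on the final product.

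The signals could also diverge because zirconium stays in cells after antibody degradation, while dye may be lost or bleached. Over a few days, this is more likely to shift their ratio than their location. Expect greater differences from the shallow reach of fluorescence and the roughly millimetre resolution of PET.

I would go ahead, scanning at about 24, 72 and 120 hours and resecting immediately after the last scan. By then blood background should have fallen, and about a third of the zirconium remains undecayed. Image fluorescence in the exposed tumour, the cavity and the excised pieces, then gamma-count those pieces and compare fluorescence, autoradiography and histology on matched sections, using thresholds set from sham brain. Expect good agreement in the tumour bulk, and read it as showing that fluorescence locates PET-positive tissue. Histology will tell you whether that tissue is tumour and whether both signals miss infiltrating cells behind an intact blood-brain barrier. Claiming receptor specificity would additionally require an isotype or blocking group.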